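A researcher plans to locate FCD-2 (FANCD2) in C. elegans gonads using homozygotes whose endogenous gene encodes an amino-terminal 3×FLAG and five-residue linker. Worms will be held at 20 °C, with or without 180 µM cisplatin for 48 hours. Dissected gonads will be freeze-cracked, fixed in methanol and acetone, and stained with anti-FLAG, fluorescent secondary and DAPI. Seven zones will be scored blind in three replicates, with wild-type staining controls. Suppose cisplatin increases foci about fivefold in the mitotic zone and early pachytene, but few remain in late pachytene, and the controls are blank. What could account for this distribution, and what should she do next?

If this experiment misled her despite blank controls, the likeliest unseen step would be the tagging. Wild-type staining establishes antibody specificity, but cannot show that tagged FCD-2 works normally. To distort this pattern, though, the tag would have to alter recruitment or removal substantially. It is small, has a linker and sits at the endogenous locus, and the protein still forms damage-induced foci, so a serious defect is unlikely.

The controls would also miss poor antibody access in late pachytene. That would have to hide most foci in just one region, which is unlikely in freeze-cracked, dissected gonads, and a nuclear co-stain would reveal it.

The distribution most likely reflects real recruitment followed by removal. FCD-2 gathers at crosslinks that stall replication in mitotic and premeiotic nuclei, and at repair intermediates in early pachytene, then leaves as repair proceeds or switches pathway. Apoptosis may also remove the most damaged late pachytene nuclei. Because transit takes roughly two days and damage slows it, some of those nuclei may have finished replicating before much cisplatin reached them. Few foci therefore need not mean completed repair.

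I would next have her co-stain for RAD-51 and an axis marker such as HTP-3, and follow a short cisplatin pulse with EdU labelling to track exposed nuclei. Repeating this in a ced-3 mutant would test culling, which predicts that late foci will reappear. Comparing embryo survival after cisplatin in tagged, wild-type and fcd-2 null worms would cheaply confirm tag function.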